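Read quickly, an unchanged c-fos stain says that an engineered Gs receptor has done nothing to a mouse's hunger neurons. That reading is wrong, since the receptor can raise phosphorylated CREB, another signalling marker, and stimulate prolonged feeding. Nobody knows why c-fos fails to follow.

Survival can mislead just as badly. Fission yeast cut near an expendable chromosome tip can trim back the broken DNA, gain a new end and carry on growing. The nuclease seems idle until cutting is measured directly. These cases share no known mechanism, but both judge an activity by a consequence that it doesn't guarantee.

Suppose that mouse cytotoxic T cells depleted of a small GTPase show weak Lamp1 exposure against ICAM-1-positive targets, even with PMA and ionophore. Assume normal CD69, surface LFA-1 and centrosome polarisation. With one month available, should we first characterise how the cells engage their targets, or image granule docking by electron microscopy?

Here too an activity is being judged by a conditional consequence. Secretory competence corresponds to cutting, and strong Lamp1 staining to death, which follows only in the right circumstances. We could underrate the granule machinery and spend the month photographing it needlessly.

The relevant circumstance is integrin-mediated contact. PMA and ionophore bypass TCR signalling but may elicit only modest secretion by themselves. Normal CD69, polarisation and LFA-1 abundance do not show that integrins bind or pull.

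Begin with engagement. As results vary between laboratories, compare drugs alone with drugs plus targets, using 10 µg/mL LFA-1-blocking antibody and an isotype control. Count conjugates as a fraction of all T cells. Next, compare beads carrying peptide-MHC alone with beads carrying both peptide-MHC and ICAM-1. A lost boost implicates the LFA-1 pathway, which adhesion assays and DNA tension probes can then dissect. Book the microscope once contact proves intact.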